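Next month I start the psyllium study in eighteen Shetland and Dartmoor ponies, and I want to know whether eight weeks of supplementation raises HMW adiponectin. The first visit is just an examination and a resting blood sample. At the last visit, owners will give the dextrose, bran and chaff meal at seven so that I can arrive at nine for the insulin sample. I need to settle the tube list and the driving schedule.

If I arrive at nine, I'll have the wrong blood for my main question. Taking horses and ponies together, median HMW adiponectin is around 20–50% higher two hours after this meal, and ponies tend to rise more than horses. Set against a resting baseline, that could make useless psyllium look effective.

Could I scale the nine o'clock values down and save the early start? No, because the change differs between animals and roughly a third don't rise at all. I'd be creating falls in some ponies while leaving false gains in others.

So the owners must remove hay and concentrates three hours before my first draw, at both visits. On the last day I'll take the adiponectin tube, then have the meal offered, then take insulin and glucose at two hours. Total adiponectin shows no detectable change and could come from either tube, but any HMW-to-total ratio needs both numbers from the early one.

If an owner feeds before I get there, I'll resample that pony at rest another morning. I'm rewriting the instructions to say that the bucket waits for me.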